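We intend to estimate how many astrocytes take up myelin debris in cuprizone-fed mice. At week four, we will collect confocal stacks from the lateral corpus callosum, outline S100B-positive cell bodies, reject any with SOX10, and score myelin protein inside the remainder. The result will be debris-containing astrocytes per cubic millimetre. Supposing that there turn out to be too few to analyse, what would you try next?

Best answer: Most people would worry about S100B labelling oligodendroglia, but your SOX10 exclusion deals with that.

I would look at the entry requirement, since every candidate must carry one particular feature before you examine it. Whenever a class has variants without the required feature, its total is underestimated, and later filtering cannot bring them back. Short PCR assays for papillomavirus integration suffer in this way, because they notice breaks inside the stretch that they amplify and miss those elsewhere in the viral genome.

S100B is your short stretch. An astrocyte without it could be full of debris and never receive an outline. You might conclude that uptake is rare after inspecting only part of the population, although I can't say whether the missing cells take up more or less than the others.

They are numerous where you are looking. In the demyelinating lateral callosum, as many as about one in three GFAP-positive cells lack S100B, whereas hardly any do at the midline. Pick the marker for local coverage, even though the outlines get harder.

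Restain spare sections with GFAP, keeping the lateral position fixed. Identify cells from their nuclei in three dimensions, and demand GFAP continuous with the soma or emerging processes, since passing fibres can mislead. Score manually if the software struggles, and report debris-containing GFAP-positive astrocytes.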